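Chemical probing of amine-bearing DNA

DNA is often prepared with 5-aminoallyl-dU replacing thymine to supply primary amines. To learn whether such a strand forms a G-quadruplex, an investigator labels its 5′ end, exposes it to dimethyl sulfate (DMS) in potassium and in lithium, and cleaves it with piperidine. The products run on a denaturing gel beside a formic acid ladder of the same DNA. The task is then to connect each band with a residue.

Count every aminoallyl-dU (X) as an expected band, reading the ladder as A+G+X and the DMS lanes as G+X. Unlike thymine, this residue is cleaved in both reactions. A reader who uses the conventional key gives each X band the name of the next purine or guanine, and the labels drift progressively toward the 3′ end. Protection can be underestimated when an X inherits the name of a buried guanine.

Write out the predicted pattern first, remembering that cleavage at position n leaves n−1 nucleotides attached to the label. Find a characteristic group of bands and work outward. Adenines are strong only in the ladder, whereas bands also present in the lithium lane must be sorted into G and X by sequence. After correcting for background and total lane signal, calculate protection at guanines only, as 1 − (potassium signal / lithium signal).

This rule rests on sparse, qualitative evidence from enzymatically made DNA. Confirm it for chemically synthesised strands by probing a thymine counterpart, and do not presume that it covers conjugated amines or other C5 substituents.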